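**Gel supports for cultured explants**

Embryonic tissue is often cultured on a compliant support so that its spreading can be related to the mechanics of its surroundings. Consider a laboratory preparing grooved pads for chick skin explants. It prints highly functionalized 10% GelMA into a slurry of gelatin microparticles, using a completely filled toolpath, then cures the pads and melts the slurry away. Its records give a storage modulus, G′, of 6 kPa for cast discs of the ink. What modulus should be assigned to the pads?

Measure the printed material itself, after bath removal, beside castings of the same ink. The fabrication route can lower G′ by more than an order of magnitude, enough to outweigh the choice of supplier or degree of functionalization.

The probable explanation is that the ink takes in bath particles as it is deposited. On warming, these melt and leave pores throughout the gel, however closely the printed lines were packed. Treating the pad as a slightly diluted, slightly porous casting predicts only about threefold softening and misses much of the change.

Until measurements are available, use the following order-of-magnitude estimate:

printed G′ ≈ cast G′ ÷ (15 to 20).

The pads should therefore be planned at around 300–400 Pa, with allowance for lower values.

To obtain the actual ratio, print flat slabs in about three independent batches and note the extrusion pressure each time. Replication matters because prints vary more than castings, probably in part through unsteady pneumatic flow. Cut 8 mm punches from both materials and test them between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. Divide cast G′ by printed G′ and use this ratio in future, checking it whenever the supplier, lot or bath changes.

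Swelling provides a supporting check. Keep samples in the explant medium for a day at 37 °C, then divide wet mass by freeze-dried mass. Phosphate-buffered saline can exaggerate the result. Roughly doubled swelling fits severe softening, but cannot quantify it, since concentration-squared scaling would suggest a mere fourfold drop. Repeat the rheometry during culture, because growing cells may soften the gel further.

The planning factor has a slender basis, confined to thin, pneumatically printed slabs of one formulation, and the pore explanation is an inference. Do not extend it to other inks, other baths or printing in air. Bulk G′ may also differ from the stiffness directly beneath a cell.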